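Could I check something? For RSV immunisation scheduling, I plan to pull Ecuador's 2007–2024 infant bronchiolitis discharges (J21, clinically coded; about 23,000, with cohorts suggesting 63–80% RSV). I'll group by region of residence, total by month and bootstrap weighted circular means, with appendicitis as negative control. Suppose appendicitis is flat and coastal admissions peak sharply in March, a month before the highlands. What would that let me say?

Your counts respond to infants being admitted and labelled with bronchiolitis, whatever the virus, so I'd first ask whether the other 20–37% could create or move the peak. If RSV had no season, that minority would have to crowd into a few months above a large, flat RSV baseline. That is an unlikely explanation for a sharp peak, especially as RSV usually makes up more of the cases at the height of a bronchiolitis season.

Other viruses could still nudge the circular mean. Cases spread evenly through the year weaken its concentration without changing its direction. As a rough calculation, if 30% of cases were non-RSV, half as seasonally concentrated and peaking three months away, they would move it by about twelve days. That would leave the broad season intact. Creating the whole regional gap would take a stronger competing season in one region, or opposite pulls in the two, which is possible but less likely than a real lag.

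Changes in hospital access or record completeness could also produce peaks, but those should show in appendicitis too. Its flatness argues against them, although it cannot test respiratory coding specifically. Selective miscoding would have to be large and recur each year to produce your pattern.

You could therefore say that infant bronchiolitis admissions peak around March on the coast and about a month later in the highlands, and that this most likely reflects the timing of severe RSV disease. Give the lag with its interval, resampling whole years, and show it without the pandemic years. For scheduling, it supports having infants protected before the coastal rise, with the highlands following about a month later. Take the start date from the rising part of each monthly curve, since March would be too late. A gap this small could also be covered by one national campaign timed to the coast.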